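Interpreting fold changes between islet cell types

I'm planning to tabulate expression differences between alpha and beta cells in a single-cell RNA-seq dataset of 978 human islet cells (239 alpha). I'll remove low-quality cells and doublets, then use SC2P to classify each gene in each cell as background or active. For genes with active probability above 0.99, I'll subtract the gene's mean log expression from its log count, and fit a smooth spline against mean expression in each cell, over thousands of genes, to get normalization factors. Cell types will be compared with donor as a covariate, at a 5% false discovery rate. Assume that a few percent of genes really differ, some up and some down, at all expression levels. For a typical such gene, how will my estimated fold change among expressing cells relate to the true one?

Each cell is dissociated, held in suspension, captured and lysed before its RNA is counted. During the wait it may induce stress genes and pick up hormone transcripts from broken neighbours. Alpha and beta cells from one donor share that handling, however, and largely retain their identities over those hours. Distorting a typical fold change would require a broad response specific to one cell type, whereas the likely effects centre on stress genes and very abundant transcripts.

After lysis, each transcript experiences its own cell's capture and amplification efficiency, which the spline is meant to remove. Could the curve also absorb real differences? It sees a gene only as one point among many of similar mean expression, so it can remove only what those neighbours share. Here a few percent differ, in both directions and at all levels. As a rough illustration, even if 3% of neighbours all rose twofold, the curve would move just 0.03 log2 units, against a true difference of 1. Mixed directions make the shift smaller still. Appreciable absorption is plausible only at the sparse top end, where genes such as INS and GCG can pull the curve themselves.

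Finally, a transcript must be abundant enough for its gene to be called active. Near background, this selects the higher counts in the lower-expressing cell type and can compress the difference. For genes comfortably above background in both types, few active observations are lost and the effect is small.

For a typical differing gene, the estimated fold change among expressing cells should therefore be close to the true one, with sampling scatter and no appreciable shrinkage from normalization. A true twofold difference should come out at about twofold. The table can be built as planned, with near-background genes and the dominant hormones flagged, and differences in the fraction of expressing cells reported separately.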